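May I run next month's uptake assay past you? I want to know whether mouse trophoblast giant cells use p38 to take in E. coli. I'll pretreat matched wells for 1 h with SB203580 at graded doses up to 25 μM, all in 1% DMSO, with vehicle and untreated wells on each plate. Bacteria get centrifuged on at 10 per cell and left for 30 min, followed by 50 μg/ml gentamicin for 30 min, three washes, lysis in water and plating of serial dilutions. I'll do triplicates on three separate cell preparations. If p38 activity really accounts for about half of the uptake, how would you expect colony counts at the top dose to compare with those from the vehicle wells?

Colony counts reflect the bacteria internalised and still protected at lysis, plus any surviving outside the cells. As a rough illustration, 20,000 cells would receive 200,000 bacteria, and 1% uptake would give 2,000 colony-forming units. At that level neither bacteria nor uptake capacity should run out in 30 minutes, so halving the entry rate should halve recovery.

Host cell death could imitate inhibition, because leaky cells admit gentamicin and detached cells wash away. However, about half the cells would have to be lost to produce a twofold fall. That is unlikely after only 1.5 to 2 hours with SB203580 in these non-dividing cells, and the 1% DMSO is matched. A viability stain on a parallel washed well would reveal a loss that large.

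Extracellular survivors would push the other way. Gentamicin at 50 μg/ml is some tens of times the inhibitory concentration for susceptible E. coli. If 30 minutes kills roughly 99% or more, and three washes remove 99% of the remainder, about 20 bacteria or fewer remain against 2,000 inside. Background would have to reach about 1,000 to shift a true ratio of 0.50 to 0.67, so it matters only if uptake is very poor.

Finally, 25 μM is well above the roughly micromolar or lower concentrations that inhibit p38α and p38β in cells. Inhibition should be nearly complete, but other kinases can also be affected. They would change the answer only if they supported much of the remaining uptake, which nothing here suggests. The dose series checks this, since a plateau followed by a second fall at the top would suggest an additional action.

The top dose should therefore give about half as many colonies as vehicle, a drop of roughly 0.3 log, with lower doses approaching that level and untreated wells close to vehicle.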